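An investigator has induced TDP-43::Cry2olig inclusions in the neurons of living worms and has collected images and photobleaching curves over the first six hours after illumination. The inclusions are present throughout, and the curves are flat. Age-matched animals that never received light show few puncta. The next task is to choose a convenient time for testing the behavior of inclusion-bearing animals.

Most people would call the inclusions stable and test the next day. But a recording of length T sees a loss of only about 0.69T/h when the half-life h is long. One minute against six hours gives an undetectable 0.2%. Such inclusions can in fact stay immobile for six hours, dissolve at about twelve, and eventually give way to mainly nuclear fluorescence.

Lifetime must therefore come from counts spanning the intended delay. The mean count along a fixed neurite length, N(t), combines induced inclusions with the background D(t) found in unlit animals of equal age. The induced part is N − D, so its surviving share is

R(t) = [N(t) − D(t)] / [N(0) − D(0)].

Sample at 0, 1, 6, 12, 16 and 24 hours beside Cry2olig-only controls, using fresh animals because imaging can reactivate clustering. Confirm reversal by nuclear signal in intact neurons. Test behavior while R is near one, or within six hours pending the curve. Evidence across labs is inconsistent, so check the timing for each strain.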